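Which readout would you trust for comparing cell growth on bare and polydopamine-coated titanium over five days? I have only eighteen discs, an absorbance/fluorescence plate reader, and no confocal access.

I'd use resazurin (alamarBlue), because it lets you follow each disc throughout, and back it up with a cell count on day five.

1. Run three independent experiments, each with two seeded discs and one cell-free disc per surface. The blanks matter because polydopamine can reduce or adsorb dyes.
2. Seed about 5,000 cells per square centimetre, then move the discs to fresh wells after about six hours to exclude cells on the plastic.
3. Then, and on days one, three and five, incubate in 10% reagent for about two hours, keeping time and volume identical. Rinse and refeed afterwards.
4. Transfer 100 µl to a black plate and read at about 560 nm excitation and 590 nm emission. Subtract the matching blank and normalise each disc to its first reading, which separates growth from attachment.

Resazurin measures metabolism, so finish with DAPI counts in five fields per disc if you have an ordinary fluorescence microscope. Otherwise, use PicoGreen on lysates, spiking known DNA onto the blank discs to check recovery. Trust the count if the readouts disagree.

Heavy polydopamine coats can improve attachment yet slow division, so coated discs may start higher and finish lower without toxicity. This varies between labs, so check that any drop matches the count.

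Also incubate some already reduced reagent on the blanks once, since ordinary blanks won't reveal signal lost by adsorption. I'd avoid MTT and crystal violet, which can give substantial background on polydopamine.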